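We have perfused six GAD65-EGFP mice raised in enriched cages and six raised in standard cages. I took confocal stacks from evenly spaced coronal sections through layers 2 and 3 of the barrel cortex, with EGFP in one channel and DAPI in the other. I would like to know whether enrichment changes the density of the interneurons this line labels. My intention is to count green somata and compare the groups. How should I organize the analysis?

What a reporter's fluorescence says about cell identity depends on the brain region. In the basolateral amygdala, roughly a third of this line's green cells appear to be principal neurons, so counts there need an excitatory marker and independent identification of each cell. Your stacks come from barrel cortex. In cortex the line is selective for interneurons, mainly those derived from the caudal ganglionic eminence, so you can count green somata as you intended.

1. Have someone code the files so that you are blind to housing, and confirm that acquisition settings were the same for both groups.

2. Outline layers 2 and 3 in the DAPI channel, using matching anatomical levels in all animals. Keep the green channel hidden while you draw.

3. Place counting frames on a regular grid with a random starting point. Leave guard zones at the top and bottom of each section, where cutting damages cells.

4. Fix one brightness criterion before you begin. Count a green cell when its nucleus first comes into focus within the counting depth, lies in the frame and does not touch an exclusion line.

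5. For each mouse, divide the total number of counted cells by the total sampled volume. That volume is frame area multiplied by counting depth and by the number of frames. Check that tissue shrinkage is similar between groups.

6. Compare the six enriched values with the six standard values, for example with Welch's t-test, and give the difference with its confidence interval. If mice shared cages or litters, account for that grouping.

7. Report the outcome as the density of EGFP-labeled interneurons, since the line labels only part of the cortical inhibitory population.

The images you already have are sufficient for this question, and the counts need no deduction for principal neurons.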